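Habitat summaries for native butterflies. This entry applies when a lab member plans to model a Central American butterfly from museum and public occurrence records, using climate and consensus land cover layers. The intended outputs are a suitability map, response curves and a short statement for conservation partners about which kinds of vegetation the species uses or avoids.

Map the maximum class score before writing the habitat statement. In MaxEnt models of invasive herbs and shrubs in Southeast Asia, suitability mostly falls as influential land cover scores rise, even for contrasting classes. The support is visual inspection of models using GBIF records and one 1 km product. Our butterflies are untested, so assume neither that they share the pattern nor that they escape it.

1. Read the marginal curves of influential classes, beginning with those above 5% permutation importance. Note whether unlike classes, such as forest and cropland, all decline, because each curve read separately looks like avoidance.

2. Exclude open water, then map the highest class score in each pixel. A low score for one class can mean little cover or disagreement among source maps. A low maximum shows where no class clearly dominates.

3. Place this map beside predicted suitability and look for suitable sites with a low maximum. This is the step that matters most, and it needs no new data. Judge by eye, as there is no fixed cutoff.

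4. If suitable sites concentrate there, withhold claims of preference based on the curves. Do not call the overlap classification error either, since both maps derive from the same layers. The model might be following map uncertainty, or the butterflies might live, or be collected, in real mosaics.

5. If you must decide whether to retain land cover, view a sample of low-maximum presence sites in finer imagery. Uniform cover points to classification problems, for which the first thing to try is substituting quantitative measures of vegetation structure or function. Real mosaics fit either preference or collection bias, and dropping the layers could then lose habitat signal.

6. Send partners both maps so that they can see the comparison. Where step 4 applies, word the summary as "Predicted suitability is high where land cover is uncertain or mixed."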